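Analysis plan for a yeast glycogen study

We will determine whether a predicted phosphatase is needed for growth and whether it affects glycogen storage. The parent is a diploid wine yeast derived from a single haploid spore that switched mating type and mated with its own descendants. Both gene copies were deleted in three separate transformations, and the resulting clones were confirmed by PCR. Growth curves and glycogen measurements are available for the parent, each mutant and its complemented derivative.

Independent nulls can share a misleading loss of heterozygosity only when their parent has differing homologs. Editing or selection can then fix variants that alter survival and phenotype. Our parent arose by self-diploidization of one spore and is homozygous apart from mating type, so no heterozygosity mapping is planned.

We will compare growth rate and glycogen with the parent's, treating each transformation as a replicate. Complemented strains provide the routine control for secondary mutations. Consistent growth will support dispensability in this medium, and a shared glycogen change reversed by complementation will support a storage function.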